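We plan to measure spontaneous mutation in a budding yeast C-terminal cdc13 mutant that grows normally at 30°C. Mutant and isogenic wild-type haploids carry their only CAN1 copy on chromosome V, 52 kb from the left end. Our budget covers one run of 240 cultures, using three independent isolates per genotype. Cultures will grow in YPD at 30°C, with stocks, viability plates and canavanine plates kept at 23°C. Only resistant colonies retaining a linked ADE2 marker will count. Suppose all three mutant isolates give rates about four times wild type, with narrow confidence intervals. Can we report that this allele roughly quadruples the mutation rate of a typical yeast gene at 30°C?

Let's start with whether the fourfold difference would be real. Three independent isolates make a stray background mutation unlikely. Normal growth at 30°C and matched plating at 23°C leave little room for a viability artefact. Losing the chromosome end would also give canavanine resistance, but requiring ADE2 should remove most such events. So we can probably believe the increase at this CAN1 copy.

Now we ask whether that copy represents a typical gene. Cdc13 protects telomeres, and when protection fails, resection exposes single-stranded DNA running inward from the end. That DNA is highly vulnerable to damage and error-prone repair. A cell can fill the gap, keep its chromosome arm and ADE2, and emerge with a can1 point mutation that we would count.

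Is 52 kb far enough away? From memory, resection in strongly uncapped cdc13 mutants extends for tens of kilobases, with no sharp boundary, so we can't assume it is. Normal growth tells us that extensive uncapping is uncommon, but we need very little. With a baseline near 2 × 10⁻⁷ per division, quadrupling requires an extra 6 × 10⁻⁷. If we guess that exposure raises mutation a thousandfold, it need only reach CAN1 in about three divisions per thousand. We would never see that in a growth curve.

A local effect therefore remains a credible explanation, and most yeast genes lie much farther from a telomere. Narrower intervals at the same site cannot separate it from a general increase.

Since we have one run, we should first build matching strains with their only CAN1 copy and its linked marker hundreds of kilobases from either end. Two genotypes, two positions and three isolates leave 20 cultures each, enough to resolve a fourfold effect. A similar increase at the internal site would support the broader claim. As drafted, the risk of mistaking telomeric damage for a general mutator effect is too high, and we could report quadrupling only at this locus.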